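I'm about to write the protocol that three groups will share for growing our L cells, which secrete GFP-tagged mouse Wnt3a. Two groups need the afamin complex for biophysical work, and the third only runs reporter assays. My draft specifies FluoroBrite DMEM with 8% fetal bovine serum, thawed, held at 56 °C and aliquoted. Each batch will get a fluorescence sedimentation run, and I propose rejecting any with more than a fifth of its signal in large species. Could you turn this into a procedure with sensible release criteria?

Remove the 56 °C step from every batch intended for the two biophysics groups. Heated serum provides too little functional afamin, so your draft would reduce the very complex they need and leave mostly large assemblies. I would write the procedure this way.

1. Reserve one serum lot, aliquot it unheated, and label it clearly. Use it at 8% in FluoroBrite DMEM.
2. Where heated serum must be used, add purified human afamin during culture. Try a range of doses, choose one that restores the complex, and record it with the lot number.
3. Fix the seeding density and harvest interval. Grow nonexpressing L cells alongside each batch, and clear both media of cells.
4. Sediment the samples at 42,000 rpm and 20 °C, with no detergent and no concentration step.
5. Fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Use the medium's measured viscosity η and density ρ, with v̄ for partial specific volume and w for water at 20 °C.
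6. Use the control to recognize the background near 4.2 S, so that nobody logs it as monomer. Record the area near 7.0 S, which is the afamin complex, and the area from about 9.6 S upward, each as a fraction of the total.
7. Release batches for biophysics on their 7.0 S fraction. About a third is normal with unheated serum.

Delete the limit on large species. They make up about half the signal even with unheated serum, so your rule would reject good batches, and they are capable of signaling.

The reporter group is a separate case, because more complex has not been shown to mean more activity. Have them compare reporter response per amount of Wnt3a in the two media before changing their serum, and issue the unheated version to the other two groups now.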